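Dear student,

When functions share a part, an alteration aimed at one often disables another. Stripping aromatic residues from the disordered segments of the protein TDP43 prevents droplets, but also removes tryptophans that help RNA splicing in a separate way. Droplets then receive credit for splicing that can largely proceed without them.

Similarly, cutting a loop from a DNA-copying enzyme can remove a hinge residue that contacts the DNA. The whole loop looks vital, yet returning that single residue can bring activity back. Each time, two losses are read as one.

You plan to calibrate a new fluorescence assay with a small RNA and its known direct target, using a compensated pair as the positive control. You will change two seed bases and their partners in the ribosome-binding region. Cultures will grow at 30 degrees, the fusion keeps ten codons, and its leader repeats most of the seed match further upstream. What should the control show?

Don't count on a clean switch. The upstream repeat may be your hinge, a second contact lost through the same edit. If both sites are needed, mutant RNA won't restore repression. If either suffices, wild-type RNA will keep repressing. You could blame a sound assay for either outcome.

Those seed bases may pair at both sites, so search for any other matches and then compensate the two separately and together, with four changes in the combined reporter. Assay all three and the original with empty vector and each RNA. Choose as your control the reporter that responds to mutant RNA and escapes wild type.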